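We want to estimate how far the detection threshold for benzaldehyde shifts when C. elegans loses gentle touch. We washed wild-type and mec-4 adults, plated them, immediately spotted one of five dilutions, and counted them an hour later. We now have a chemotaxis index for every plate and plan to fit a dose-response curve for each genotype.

Start with how a count arises. A worm must be free to crawl while there is a gradient to follow. Washed mec-4 worms clump for roughly 15 minutes, so they get about 45 minutes of navigation against the wild type's 60. They also miss the freshest gradient, which should matter most near threshold and make them seem less sensitive. This bias is inferred, and its size is unmeasured.

Dropping worms at the origin cannot restore that exposure, and neither can counting later. It follows that the gradient must begin after dispersal, so collect new data before fitting.

Plate both genotypes without odorant or azide, wait 15 minutes, and confirm separation. Then spot 1 µL each of odorant and solvent on opposite sides. Since early azide could trap aimless wanderers, add it 5 minutes later, using 1 µL of 1 M per spot.

Slow animals need time to arrive, so allow a fixed period exceeding 2 hours at 18–22°C. Non-arrivals would shrink the index, so use only trapped worms: (odor − control) / (odor + control). Fit your curves to those values.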